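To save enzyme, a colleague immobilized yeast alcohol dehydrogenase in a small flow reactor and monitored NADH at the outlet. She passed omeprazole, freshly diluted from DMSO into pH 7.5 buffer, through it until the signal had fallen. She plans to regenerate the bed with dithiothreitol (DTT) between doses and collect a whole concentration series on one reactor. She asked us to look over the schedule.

The bed may not regenerate. Omeprazole that has never met acid can form cysteine adducts that resist reduction, probably through a carbon-sulfur bond at benzimidazole carbon 2. DTT then stops further inactivation but returns neither activity nor thiols, so successive doses would accumulate. Evidence across enzymes is thin, so she should test one cycle first. She should partly inhibit the bed, apply 5 mM DTT for 15 minutes, rinse, and compare activity with its pre-DTT level and a drug-free bed. Unless activity returns fully, each dose needs fresh enzyme.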